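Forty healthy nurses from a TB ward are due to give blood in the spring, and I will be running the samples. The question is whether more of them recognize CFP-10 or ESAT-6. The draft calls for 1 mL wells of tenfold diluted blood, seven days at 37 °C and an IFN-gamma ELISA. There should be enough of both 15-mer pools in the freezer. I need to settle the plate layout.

Before drawing the layout, I need different antigens. Those freezer pools are good for overnight ELISpot, but in a week of diluted blood they barely stimulate most exposed adults. Recombinant proteins give much more IFN-gamma. With peptides, I could be comparing two columns of near-zero values.

Each nurse will get four wells: medium alone, ESAT-6 protein at 5 µg/mL, CFP-10 protein at 5 µg/mL, and an irrelevant protein made the same way with similar endotoxin. That last well matters because a bigger signal is not necessarily all specific. Unexposed volunteers will provide my cutoffs.

Other labs' experience is mixed, so I will rehearse with a few known responders and unexposed volunteers, adding pool wells at 3 µg/mL per peptide and confirming the pools overnight. If the irrelevant protein or the unexposed blood gives a response, I will fix that before spring.

Unless the rehearsal shows good day-7 peptide responses, both antigens go in as protein, and the pools stay reserved for PBMC work.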